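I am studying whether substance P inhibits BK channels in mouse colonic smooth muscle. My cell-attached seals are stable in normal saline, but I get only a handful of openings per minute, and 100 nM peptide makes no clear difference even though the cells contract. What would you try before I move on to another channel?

Raise calcium before giving the peptide. Substance P mobilizes calcium, which opens BK channels and can conceal inhibition. Apply 1 µM ionomycin in saline containing 1.8 mM calcium, await steady activity, and then add substance P with ionomycin maintained. Using NPo, the average number of open channels, calculate inhibition as 1 − NPo(both)/NPo(ionomycin).

This supplies openings to suppress and preserves calcium-dependent signaling that chelation might disable. Evidence across tissues is thin, so check by imaging that the peptide adds no calcium rise, and run vehicle controls for rundown.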